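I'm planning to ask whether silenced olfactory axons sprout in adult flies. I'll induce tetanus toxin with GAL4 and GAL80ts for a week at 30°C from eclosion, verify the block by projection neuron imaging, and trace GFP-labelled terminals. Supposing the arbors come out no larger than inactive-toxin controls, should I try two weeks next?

Incomplete silencing is the usual suspect, but your imaging will cover that. Consider instead that you want growth from cells under heavy, continuous treatment. The longer and stronger an exposure, the likelier it is to disable whatever should respond. Barium chloride, used to trigger muscle repair in mice, also kills the repairing stem cells, so injecting more makes their activation look slower.

Likewise, deteriorating axons could mask sprouting, and a second week would probably reinforce a false negative.

Tetanus toxin itself injures these axons, especially when abundant or expressed in young adults, so try less. Wait about eight days after eclosion at 17°C, then allow roughly four at 27.5°C. Verify the block again at that dose, and look blind for beading, fragments and missing axons. If you find them, use older flies or cooler, briefer induction before judging sprouting.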